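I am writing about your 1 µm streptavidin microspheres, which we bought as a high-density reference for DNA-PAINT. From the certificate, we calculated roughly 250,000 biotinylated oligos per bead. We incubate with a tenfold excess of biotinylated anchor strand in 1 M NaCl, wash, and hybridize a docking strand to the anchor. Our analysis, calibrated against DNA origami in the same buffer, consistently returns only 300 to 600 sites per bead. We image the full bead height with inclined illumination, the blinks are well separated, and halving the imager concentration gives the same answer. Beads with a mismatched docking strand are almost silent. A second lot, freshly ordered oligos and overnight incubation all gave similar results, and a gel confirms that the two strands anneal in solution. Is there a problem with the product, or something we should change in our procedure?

Probably neither. With a hybridized docking strand, imagers may reach only hundreds of sites per bead, and your controls support your count. The certificate describes bulk loading, so extra anchor is unlikely to help. Crowding may block hybridization or imager access, but the cause is uncertain. Use your measured distribution as the reference, noting that it assumes the origami on-rate.

For more sites, try a directly biotinylated docking strand with a short spacer, starting at much lower imager concentration. If binding soars, hybridization was probably limiting. Use a duplex of at least 20 base pairs, anneal before loading, and keep salt in every wash. Alternatively, click preformed duplexes onto PLL-g-PEG-coated beads, and recount.

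To check loading itself, measure fluorescent biotinylated oligo uptake from the supernatant, offering roughly the certified capacity. Poor uptake suggests competing biotin or inactive streptavidin, so prewash, use HPLC-purified oligo, and contact us if it persists. With good uptake, a longer spacer and lower laser power may help with buried or photodamaged sites.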